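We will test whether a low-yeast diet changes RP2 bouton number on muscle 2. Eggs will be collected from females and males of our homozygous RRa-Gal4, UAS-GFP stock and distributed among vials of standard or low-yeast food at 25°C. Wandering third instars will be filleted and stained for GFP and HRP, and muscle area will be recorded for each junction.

RP2 labeling can disappear in third instars when an outcross leaves one driver-GFP copy, showing only aCC. Here both parents are homozygous, so every larva has two copies and the breeding scheme stands. Labeling varies between laboratories, so we will confirm GFP on muscle 2 in the first fillets from each diet. We will then count traceable RP2 boutons blind to food, average within larvae, and compare diets with vial as a random effect, reporting estimates with and without adjustment for muscle area.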